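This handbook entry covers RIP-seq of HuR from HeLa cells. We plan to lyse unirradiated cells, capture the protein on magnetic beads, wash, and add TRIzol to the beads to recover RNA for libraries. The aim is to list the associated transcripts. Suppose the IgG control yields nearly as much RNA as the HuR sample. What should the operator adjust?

1. Trace the RNA's route. In human-cell eCLIP, some nitrocellulose shows signal without crosslinking, which calls for a no-UV lane on that membrane. Here RNA goes straight from beads into TRIzol, so no membrane can contribute, and ordinary troubleshooting applies.
2. Preclear the lysate and block the beads, because both reduce nonspecific capture.
3. Add washes or raise their salt gradually, because loosely stuck RNA inflates both samples.
4. Repeat the pulldown, and sequence once qPCR shows a known HuR target clearly enriched over IgG.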